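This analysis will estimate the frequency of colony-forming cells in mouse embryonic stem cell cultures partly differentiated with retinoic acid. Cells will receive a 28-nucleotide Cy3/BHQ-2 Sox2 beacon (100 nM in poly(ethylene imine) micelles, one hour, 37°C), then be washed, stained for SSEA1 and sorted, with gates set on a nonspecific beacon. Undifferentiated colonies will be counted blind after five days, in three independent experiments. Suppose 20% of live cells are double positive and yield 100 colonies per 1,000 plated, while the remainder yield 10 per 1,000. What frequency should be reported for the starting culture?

The beacon is an antisense oligonucleotide directed at a transcript that these cells need for self-renewal. If it blocked translation or triggered RNase H cleavage of Sox2 mRNA, it could lower colony formation in the very cells being counted, and the estimate would be too low. Setting gates with a nonspecific beacon would not reveal this.

For that to matter, Sox2 protein would have to fall far enough, and for long enough, to commit cells to differentiation. That generally takes substantial depletion sustained for a day or more. Here the cells receive a single one-hour exposure at 100 nM and are then washed. Much of the material taken up by this route stays in endosomes, and the beacon that does reach the cytoplasm is degraded and diluted as the cells divide. Meanwhile, existing Sox2 protein is untouched, and continuing transcription replaces the message within hours. Any dip should be partial and brief, and is unlikely to decide whether a cell founds an undifferentiated colony five days later. No correction will be applied for it.

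The two sorted fractions together make up the whole live population, so their yields will be weighted by their shares. Of every 1,000 live starting cells, 200 are double positive and form colonies at 10%, giving 20 colonies. The other 800 form colonies at 1%, giving 8. Double-positive cells are thus ten times as likely to form a colony as the remainder, and account for about 71% of all colony-forming cells. The calculation will be made separately for each of the three experiments, and the mean given with its spread.

The frequency to report for the starting culture is 28 colony-forming cells per 1,000 live cells, which is 2.8%, or about 1 in 36, under these sorting and plating conditions.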